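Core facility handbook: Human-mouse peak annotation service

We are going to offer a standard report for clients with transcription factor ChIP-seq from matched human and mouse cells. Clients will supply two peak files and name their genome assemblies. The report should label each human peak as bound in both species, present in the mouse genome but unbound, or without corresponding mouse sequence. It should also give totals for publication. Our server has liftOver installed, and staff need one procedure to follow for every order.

The pipeline must consult two alignment sources before assigning the third label. Permissive liftOver and the Ensembl EPO multispecies alignment can place similar numbers of peaks while missing different ones, so either list of failures alone can overstate that category.

1. Load pairwise chains and an EPO release that match the client's assemblies. EPO is built independently of the chains, which makes it a separate source of evidence.

2. Set liftOver's minMatch to 0.1, so that a peak passes when a tenth of its bases map.

3. Send the full peak file through EPO. Record a success wherever one or more bases pair with mouse bases. Alignment to gaps alone does not count.

4. Label a peak alignable if either source succeeds, and reserve non-alignable for double failures. Store which source placed each peak, so that staff can review it.

5. Audit each new dataset, because placements from just one source have not been shown to be accurate. Compare a few hundred liftOver failures and some successes with EPO, using a 10% requirement on both sides. Retain the union when many failures land between matching flanking genes and shared placements agree. Revert to liftOver alone when few failures map. Raise the cutoff when placements disagree or disrupt gene order. If an audit is impossible, deliver the union with single-source placements flagged as uncertain.

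6. Intersect the mapped regions with the mouse peaks. An overlap of at least one base earns the conserved label. The remainder are alignable but unbound, and stay separate because their sequence does have a mouse counterpart.

7. Calculate the non-alignable fraction as 1 − (A + B − C)/N. Here N is the peak total, A is the liftOver successes, B is the EPO successes, and C is the shared successes, subtracted to avoid counting them twice. Send the client this fraction with the three category totals.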